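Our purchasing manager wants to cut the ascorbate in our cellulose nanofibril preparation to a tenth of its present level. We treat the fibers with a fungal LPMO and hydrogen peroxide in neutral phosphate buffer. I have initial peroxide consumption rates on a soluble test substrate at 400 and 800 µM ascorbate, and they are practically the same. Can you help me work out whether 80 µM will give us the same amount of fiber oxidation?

Most people would extrapolate those flat rates, but plentiful reductant and soluble substrate conceal slow reduction. In some LPMOs, phosphate slows copper reduction roughly tenfold, which matters once re-reduction limits turnover, as it might on fibers at 80 µM. Phosphate can also hasten inactivation.

Evidence is sparse, so record full curves on your fibers at 80 and 800 µM ascorbate in phosphate and matched MOPS. Compare initial slopes and final yields separately. A larger buffer gap at 80 µM suggests limiting reduction, while stalled peroxide consumption that fresh enzyme restarts indicates inactivation.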